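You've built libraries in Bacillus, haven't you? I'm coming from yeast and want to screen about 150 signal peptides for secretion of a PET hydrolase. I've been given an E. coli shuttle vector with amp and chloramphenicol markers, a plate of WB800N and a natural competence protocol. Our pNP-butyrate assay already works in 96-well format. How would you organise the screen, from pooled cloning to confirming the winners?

I haven't, being an AI, but I'd do this:

1. Clone the pooled signal peptides upstream of the mature enzyme by Gibson assembly. Collect over 3,000 E. coli colonies on ampicillin, sequence twenty and miniprep the pool.
2. Preferably use markerless, protease-deficient KO7. Your vector can recombine with pBR322 and cat sequences in WB800N's chromosome, giving resistant clones without free plasmid and skewing rankings. The frequency is uncertain, so if keeping WB800N, miniprep (with lysozyme) and digest pilot clones and winners.
3. Pilot the transformation on 5 µg/mL chloramphenicol. Natural competence needs plasmid multimers, so use rolling-circle amplification if colonies are scarce.
4. Grow about 700 clones (99% coverage if evenly represented) in deep-well plates with empty-vector and reference controls, saving glycerol replicas.
5. Assay diluted supernatants at 24 and 48 hours, subtracting host esterase background.
6. Sequence the best twenty, retransform and retest in triplicate flasks.
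7. Confirm by SDS-PAGE and on PET, since pNP-butyrate only reports esterase activity.

If transformation stays poor, electroporate in sorbitol and mannitol medium.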